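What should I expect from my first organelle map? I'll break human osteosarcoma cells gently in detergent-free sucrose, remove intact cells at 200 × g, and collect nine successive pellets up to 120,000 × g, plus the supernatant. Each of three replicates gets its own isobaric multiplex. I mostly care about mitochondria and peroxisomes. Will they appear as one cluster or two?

Best answer: You are measuring how things distribute over many fractions, which asks much less of a separation than purifying them does. Two populations can share every tube and still be distinguishable, provided their proportions differ reproducibly. With sedimentation, twice the diameter means four times the speed, other things being equal.

Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm. You will find both in some pellets, but calling that a failure could mean discarding a good map.

So expect two clusters. With gentle lysis, closely spaced spins can separate this pair clearly, probably because of size, and in one osteosarcoma-derived line they outperform an 8–18% iodixanol gradient for it. The likelier blurs are peroxisomes with endoplasmic reticulum (ER), ER with plasma membrane, and lysosomes with mitochondria.

Not every lab gets the same picture, so test one replicate first. Scale each profile to sum to one, then divide the mean Euclidean distance between the two marker sets by the mean distance within each set in turn. Ratios near one mean poor separation, so look for both to be well above that before running the rest.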